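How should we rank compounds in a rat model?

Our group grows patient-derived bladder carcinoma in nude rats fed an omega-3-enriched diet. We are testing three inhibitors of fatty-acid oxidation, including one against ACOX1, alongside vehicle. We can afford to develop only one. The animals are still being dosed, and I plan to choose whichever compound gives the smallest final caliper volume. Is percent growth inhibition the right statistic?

Ranking by volume could eliminate your best compound. In mouse xenografts on fish oil, ACOX1 inhibition can reduce living cancer while fluid, necrotic material and possibly stroma preserve the dimensions. Support is limited, and rats may differ, so check by comparing size with histology.

Commit now to ranking by this quantity:

Viable burden = drained weight × (viable cancer-cell area ÷ total tissue area).

After equal treatment periods, weigh each tumor before and after bisecting and uniformly draining it. Take complete paraffin sections from at least three equally spaced depths. Label pan-keratin, vimentin and nuclei, and locate necrosis on adjacent H&E.

Crucially, score each section from edge to edge, blinded and with constant thresholds. The numerator contains only keratin-positive cells with intact nuclei outside necrosis. The denominator includes dead tissue and stroma. Skin, rips and empty cavities belong in neither.

Compare each compound with vehicle on log burden, using one value per rat. Confirm the scoring manually in each group and track damaged sections, since discarding fragile tumors could penalize the most active drug.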